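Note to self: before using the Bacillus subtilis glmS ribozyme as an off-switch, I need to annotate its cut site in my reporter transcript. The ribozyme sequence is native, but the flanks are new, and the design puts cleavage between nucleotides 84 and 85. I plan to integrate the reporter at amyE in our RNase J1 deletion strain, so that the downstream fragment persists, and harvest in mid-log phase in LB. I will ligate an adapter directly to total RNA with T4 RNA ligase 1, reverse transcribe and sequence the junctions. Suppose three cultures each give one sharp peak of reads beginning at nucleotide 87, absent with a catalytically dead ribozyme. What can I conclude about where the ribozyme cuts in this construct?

A sharp peak at 87 in three cultures, lost with the dead ribozyme, tempts me to move the annotation to between 86 and 87 and blame the new flanks. If that annotation were wrong despite clean libraries, how would it have happened?

I need to start with the end the ribozyme makes. Its cleavage leaves a 2′,3′-cyclic phosphate upstream and a 5′ hydroxyl downstream. T4 RNA ligase 1 needs a 5′ phosphate to join that fragment to the adapter, and my protocol has no kinase step. The direct cleavage product should therefore be essentially invisible, however abundant it is. Whatever I captured at 87 must have acquired a phosphate through some further event.

The simplest route is cleavage between 84 and 85, followed by nuclease removal of two nucleotides, leaving a ligatable monophosphate. Deleting RNase J1 does not remove RNase J2 or the other nucleases, and the folded ribozyme could stop trimming at one sharp position. That product would also disappear with the dead ribozyme, so the control shows dependence on cleavage without locating it. Replication would reproduce the same selection each time.

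Could the flanks really shift the cut? The native fold positions a particular bond beside glucosamine-6-phosphate, so new flanks should be more likely to reduce activity than to move it two nucleotides. A shifted cut would also still need phosphorylating. Reverse transcriptase stopping early is no explanation, since junction reads continue into the adapter, and ligase sequence preference would not create an end that was absent.

I would conclude only that a ribozyme-dependent, presumably monophosphorylated end exists at 87, and keep 84/85 annotated as the predicted site. My one check would be to split the same RNA and ligate with and without T4 polynucleotide kinase pretreatment, expecting a kinase-dependent peak at 85. I am very sure the present method cannot establish the cut site, and fairly confident that 87 reflects trimming, though I cannot name the enzyme responsible.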